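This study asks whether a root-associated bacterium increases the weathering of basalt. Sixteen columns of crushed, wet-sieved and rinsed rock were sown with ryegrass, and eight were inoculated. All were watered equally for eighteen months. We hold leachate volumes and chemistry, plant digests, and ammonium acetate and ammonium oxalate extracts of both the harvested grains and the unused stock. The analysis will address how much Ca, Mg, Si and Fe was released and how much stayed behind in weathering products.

A quick subtraction of the unused stock would understate weathering products and could make them appear negative. Even washed basalt can be more extractable before weathering than after, probably because leaching removes fines and surfaces damaged by crushing. That cause is inferred, and no general correction factor is available.

1. Identically extracted samples will be converted to moles: (extract molarity − blank molarity) × extract volume × column dry mass / subsample dry mass.

2. Stock and harvest values will appear together as acetate-extractable and oxalate-extractable pools. Their difference will be labelled net change in extractability.

3. The primary comparison will be inoculated minus uninoculated columns at harvest, with confidence intervals. Both groups share a leaching history, so this estimates the relative effect of inoculation.

4. Minimum release will equal cumulative leachate export minus inputs plus plant uptake. Negative extraction differences will not be added, since they would cancel real dissolution.

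5. We will inspect early leachates for a pulse consistent with loss of reactive material.

6. Unless extract element ratios and grain imaging support new phases, secondary formation will be declared unresolved, with harvest pools as upper bounds on what secondary material these reagents recover.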